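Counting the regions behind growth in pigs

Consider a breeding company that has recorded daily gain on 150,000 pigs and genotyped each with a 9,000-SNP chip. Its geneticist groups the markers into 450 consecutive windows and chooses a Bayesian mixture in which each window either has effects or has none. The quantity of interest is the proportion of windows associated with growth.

Begin by comparing the numbers of markers and records. A great excess of markers can push the estimated proportion towards one, making it necessary to obtain the value from a thinned panel first. These pigs outnumber their SNPs more than sixteenfold, so the standard analysis applies and thinning would only discard information. Fit all markers with a common effect variance and a uniform prior on the proportion. With w windows included, draw it from Beta(1 + w, 451 − w) at each iteration. Check convergence as usual, then summarise the posterior.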